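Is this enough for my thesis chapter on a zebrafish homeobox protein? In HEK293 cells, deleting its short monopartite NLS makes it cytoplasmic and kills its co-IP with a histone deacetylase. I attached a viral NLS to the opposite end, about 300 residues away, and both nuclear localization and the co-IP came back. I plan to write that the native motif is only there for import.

Its binding role is still unresolved. Your added basic signal might replace the native one in binding, even at that distance, although this mechanism is untested.

Start from wild type and add no NLS. Within the motif's four-residue core, change only the third residue, which matters least to importin. Make an alanine mutant and a milder one. Confirm that both are nuclear, then run co-IPs beside wild type and the deletion. A nuclear mutant that loses association implicates the motif beyond import. Retained association shows only that those substitutions are tolerated.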